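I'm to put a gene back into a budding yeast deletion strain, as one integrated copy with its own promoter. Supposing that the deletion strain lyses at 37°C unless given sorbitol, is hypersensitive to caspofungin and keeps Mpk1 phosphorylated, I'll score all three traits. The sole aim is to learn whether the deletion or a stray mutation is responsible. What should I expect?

Overexpression is the obvious worry, but a single copy under native control takes care of that.

More interesting is that my three readouts all hang on one condition, wall stress. Measurements with a common dependency can be unanimous and still mislead. Antibodies to a mouse repeat protein and to its tag can both miss it in tissue sections, possibly because its shape hides it from both. Here, trapped glycerol can raise turgor against a fortified wall and produce every trait that I'd blame on a weak one.

That could well be true of this strain. To mislead me, though, it needs a claim about why the wall is stressed, and I'm only asking which mutation is responsible. Restoring the gene would cure either fault.

I'll score the restored strain beside the parent and an empty-vector integrant, as usual. If the deletion is responsible, all three traits should return to normal. Any that persist point towards another mutation or a nonfunctional construct.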